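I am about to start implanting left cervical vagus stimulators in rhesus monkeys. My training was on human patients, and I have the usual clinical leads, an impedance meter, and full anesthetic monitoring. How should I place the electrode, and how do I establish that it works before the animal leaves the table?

Most surgeons would cuff the nerve intact and check impedance. In rhesus, however, that apparent single nerve may include the sympathetic trunk, and impedance will still look normal.

Find the trunk under magnification and dissect it clear first. Where the two are fused, open their common epineurium without injuring fascicles. After cuffing, run 30-second trains under propofol with unassisted breathing, stepping up from 0.2 mA. Expect breathing to slow reproducibly by over a fifth while the pulse barely changes. Tachycardia suggests sympathetic capture, though on limited evidence, so inspect the coils, reposition, and repeat.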